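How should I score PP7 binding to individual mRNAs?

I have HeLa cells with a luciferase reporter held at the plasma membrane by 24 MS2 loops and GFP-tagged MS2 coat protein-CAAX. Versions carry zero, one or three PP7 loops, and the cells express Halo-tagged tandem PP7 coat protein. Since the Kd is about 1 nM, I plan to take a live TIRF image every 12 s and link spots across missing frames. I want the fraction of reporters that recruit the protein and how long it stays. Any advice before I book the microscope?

Best answer: Speed up your imaging. Despite that Kd, expect the protein to stay on one loop for only about 3.6 s in cells, with new molecules repeatedly taking its place. Frames 12 s apart miss most visits, and linking across gaps joins different molecules into one falsely long event. Demanding continuous signal would instead discard working reporters. Run two acquisitions.

For recruitment:

1. Label with about 100 nM bright far-red Halo ligand. Every 2 s for 5 min, expose the protein for 500 ms, which blurs free molecules, and the RNA for 300 ms.
2. Score an mRNA as positive if it has at least one colocalisation lasting 8 s or more.
3. Report the positive fraction for each cell with more than 15 mRNAs. Expect almost none without loops, about half with one and roughly four fifths with three. These values do not describe time occupied.

For dwell:

4. Use only the one-loop reporter, because visits overlap on multiple loops. Label with about 1 nM ligand and use 100 ms exposures.
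5. Keep frames about a tenth of the mean dwell τ apart or closer. Start at 0.3 s and adjust after a pilot.
6. Divide traces into on and off states with minimal gap bridging. Fit the on times to an exponential, allowing for the detection limit and truncated tracks. Drop the 8 s rule here, since a threshold T keeps only exp(−T/τ) of visits, about a tenth. Off times depend on free protein and labelling, so they do not directly give affinity.
7. Vary laser power, and test a loop mutant with roughly tenfold weaker affinity. If dwell barely changes with power, shortens with the mutant, and the RNA stays visible, read disappearance as dissociation. A small photophysical contribution remains possible.

The 3.6 s estimate rests on one construct in U2OS cells, so measure your own.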